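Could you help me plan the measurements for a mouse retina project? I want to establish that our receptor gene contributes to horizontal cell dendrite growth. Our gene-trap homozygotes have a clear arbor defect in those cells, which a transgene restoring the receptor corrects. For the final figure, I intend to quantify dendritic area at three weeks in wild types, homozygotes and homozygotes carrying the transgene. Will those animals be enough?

Yes, those three genotypes cover your claim.

I would ask for a verified germline deletion if you wanted to argue that cells looking normal in the trap have no need of the gene. That inference fails for Sema6a in the retina, where OFF starburst arbors appear intact in the LacZ trap but lose almost half their area in the deletion.

Your argument rests on a defect that goes away when the receptor is restored. Whether the insertion removes all of the gene's activity or only part of it, the rescue shows that the gene contributes.

Collect littermates where possible, and use one labeling procedure throughout. Sample at comparable distances from the optic nerve head, because arbor size varies across the retina. Code the images before tracing, average the cells within each mouse, and compare mutants with both the wild-type and rescued groups. Plot all three together, describing the size of the reduction as the effect of this allele. Go ahead with the mice you have.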